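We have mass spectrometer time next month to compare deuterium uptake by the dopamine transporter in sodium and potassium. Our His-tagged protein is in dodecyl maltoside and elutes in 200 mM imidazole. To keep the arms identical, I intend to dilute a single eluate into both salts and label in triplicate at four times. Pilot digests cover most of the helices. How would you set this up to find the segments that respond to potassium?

Exchange the protein into each salt by dialysis or size exclusion before labeling, hold detergent and lipids steady, and verify binding. Sharing an eluate equalizes the imidazole concentration, but the two states may respond to it differently. In the related serotonin transporter, it can increase uptake in potassium with little effect in sodium, imitating ion-induced flexibility.

Whether your protein behaves likewise needs testing. If you prefer dilution, first label exchanged protein in both salts, with and without the expected carryover at matched pH. Dilute only if imidazole has no detectable effect in either.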